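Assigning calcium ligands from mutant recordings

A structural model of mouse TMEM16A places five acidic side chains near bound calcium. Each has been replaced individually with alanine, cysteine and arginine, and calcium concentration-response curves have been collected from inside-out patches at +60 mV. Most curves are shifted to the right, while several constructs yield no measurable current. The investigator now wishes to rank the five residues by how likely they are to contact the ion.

The ranking depends on the silent constructs, which may represent either the strongest activation defects or a simple absence of channels. Resolve them first with the agonist least sensitive to the substitutions. Potency on wildtype is no guide to this choice. Strontium, with a wildtype EC50 near 8 µM, deteriorates alongside calcium. Cadmium requires about 1 mM, against calcium's 1 µM, but can activate mutants unresponsive to 10 mM of either ion. Its action extends to alanine and arginine replacements as well as cysteines.

1. End each recording with 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES (pH 7.2), free of chelators. Verify reversibility and the absence of current in untransfected membranes.
2. Classify constructs that respond only to cadmium as severely impaired in calcium activation. Leave wholly unresponsive ones unassigned.
3. Titrate all three ions and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Curves lacking a plateau give only lower bounds on EC50.
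4. Rank highest the residues showing ion-dependent shifts and severe effects of charge reversal. This pattern supports direct coordination without proving it.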